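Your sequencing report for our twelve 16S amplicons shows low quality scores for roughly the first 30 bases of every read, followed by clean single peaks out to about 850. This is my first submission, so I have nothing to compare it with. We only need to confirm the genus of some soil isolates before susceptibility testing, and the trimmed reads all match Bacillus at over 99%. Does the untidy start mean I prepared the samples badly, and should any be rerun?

No, your samples are fine, and none needs rerunning. Low quality over the first 20 to 40 bases is normal in Sanger sequencing, because the shortest fragments resolve poorly in the capillary. Clean single peaks out to about 850 show that your preparation worked well. Poor cleanup or a mixed culture would usually give weak signal or overlapping peaks much further into the read.

Roughly 800 good bases matching at over 99% is ample for a genus assignment. As you move on to susceptibility testing, a few things are useful:

- Record the isolates as Bacillus sp., since 16S cannot reliably separate close relatives within the B. cereus or B. subtilis groups.
- If you searched the general nucleotide database, check the names against NCBI's curated 16S database or EzBioCloud. Several former Bacillus species now belong to genera such as Priestia and Peribacillus.
- Use CLSI M45 or the EUCAST Bacillus tables for methods and breakpoints, checking that they cover your antibiotics before ordering.

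Keep the original .ab1 files with the trimmed sequences, and freeze glycerol stocks from the cultures you sequenced so that your results stay tied to the same isolates. You can prepare your next submission exactly the same way.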